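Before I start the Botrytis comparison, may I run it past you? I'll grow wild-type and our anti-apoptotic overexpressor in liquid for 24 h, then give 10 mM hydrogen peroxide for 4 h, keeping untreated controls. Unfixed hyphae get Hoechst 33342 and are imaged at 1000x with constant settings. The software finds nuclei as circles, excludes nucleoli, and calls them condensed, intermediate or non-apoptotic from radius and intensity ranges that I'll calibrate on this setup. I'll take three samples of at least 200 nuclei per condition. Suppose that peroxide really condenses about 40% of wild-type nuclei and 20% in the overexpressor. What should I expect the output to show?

What the software sees is the size and brightness of Hoechst-stained DNA. Condensation packs that DNA into a smaller, brighter spot, so both measurements respond to the change I want. Botrytis nuclei are roughly round and a few micrometres across, which is adequately resolved at 1000x.

Could circle detection and fixed thresholds distort the percentages? Overlapping, defocused or fragmented nuclei will sometimes be missed, and borderline ones will be called intermediate. But with calibration on this setup, those errors should be modest and similar between strains. If the software recognised 85% of condensed nuclei and miscalled 3% of the rest, for illustration, it would report about 36% and 19%. Erasing the difference would take severe or strain-specific errors, which I have no reason to expect.

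What else could look condensed? Mitotic nuclei can, but they should be a small minority, represented in the untreated controls. Peroxide might also increase dye entry into unfixed hyphae. If nothing condensed, that would mainly give brighter nuclei of normal size, which the radius criterion should reject unless the images saturate.

I would expect the output to show roughly 35 to 45% condensed nuclei in treated wild type and 15 to 25% in the overexpressor, with some intermediates and mostly non-apoptotic nuclei in untreated cultures. Counting noise is about three percentage points per sample, somewhat more because nuclei share hyphae, so the twofold difference should be clear. I would proceed as planned, keeping exposures below saturation and reporting intermediates separately.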